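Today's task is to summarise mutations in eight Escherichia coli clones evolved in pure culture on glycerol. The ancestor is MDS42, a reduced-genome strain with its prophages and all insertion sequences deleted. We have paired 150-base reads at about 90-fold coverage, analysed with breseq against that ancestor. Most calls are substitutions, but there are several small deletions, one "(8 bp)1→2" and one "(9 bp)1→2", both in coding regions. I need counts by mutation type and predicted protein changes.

Duplications of this size would make me pause in a genome with active insertion sequences. There, an element can land between two copies of its target, and breseq may report only the extra copy, hiding about a kilobase of DNA. That requires an element capable of moving. MDS42 has had them removed, and these pure cultures offered no donor, so I can take the calls as written.

I'll count each as one small tandem duplication and group them with the small deletions under indels. The 8 bp event lengthens its gene by eight bases and shifts the reading frame, so I'll translate the altered gene to locate the new stop. The 9 bp event preserves the frame and should add three residues, provided its junction creates no stop codon. Whether that affects function depends on where it sits in the protein.

After my ordinary review of coverage and read support, I'll tabulate substitutions and indels for each clone. These two entries need no extra bench work.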